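Two bone scaffolds that spare red blood cells in a brief test might be declared equally safe. Over a day, however, one may destroy far more cells than the other, possibly because it keeps altering the liquid. The early tie conceals a real difference.

Microbes that turn hexadecane into methane offer another example. Given the carbon-13 form, they can start many weeks late, and no one knows why. Bottles opened on the usual day suggest that they can scarcely use it. Both measurements are taken when habit dictates, before the response has developed.

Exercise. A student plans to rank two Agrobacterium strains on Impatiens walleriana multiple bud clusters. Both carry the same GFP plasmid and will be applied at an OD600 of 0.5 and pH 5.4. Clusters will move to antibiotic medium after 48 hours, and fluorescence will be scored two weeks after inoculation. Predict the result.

Solution. The plan allows one short, customary window for the process under study. When a window closes before a slow process gets going, good and bad treatments alike read near zero. Here the window is the 48 hours, since antibiotics suppress the bacteria however late the scoring is. The strains will probably tie, like the scaffolds, and the clusters will seem as unresponsive as the labelled bottles. A useful strain could be discarded.

This tissue gives little or nothing after two or three days of co-culture, and transforms well after six or seven. The cause has not been identified. The student should co-culture on agar-free filter paper with just 40 µL of inoculation medium per 100 mm dish, so that the bacteria do not overrun the longer treatments. Because strains may differ, each should be tried at three, five, six, seven and nine days, on four dishes of ten clusters. With the scoring day kept fixed, the strains can then be ranked at their best healthy durations.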